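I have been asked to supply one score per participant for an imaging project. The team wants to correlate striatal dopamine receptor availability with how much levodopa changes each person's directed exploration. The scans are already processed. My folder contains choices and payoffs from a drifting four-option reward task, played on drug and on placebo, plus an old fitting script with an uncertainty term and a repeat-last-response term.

The correlation will inherit whatever my score really measures. With this script, repetition from several trials back can load onto the uncertainty term, because recent options are well known. A receptor association with habit could then masquerade as one with exploration, or cancel it.

So I need a trace of the full history, zeroed each session and updated for all options by H_i ← H_i + α(1[i chosen] − H_i), with α between 0 and 1. I will fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)] on pre-choice values. The Kalman mean supplies μ, and U counts distinct alternatives tried since i, or 3 if i is untried. Each person gets hierarchical drug shifts on ρ and logit α as well as β and φ. The φ shift is my score, and I will pass on its uncertainty too.

Before that, I will simulate people whose drug response lies only in ρ or α and check that their scores do not track it. The count's edge over Kalman uncertainty is unsettled, so I will cross-validate both, with either repetition term, and show the correlation under all four.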